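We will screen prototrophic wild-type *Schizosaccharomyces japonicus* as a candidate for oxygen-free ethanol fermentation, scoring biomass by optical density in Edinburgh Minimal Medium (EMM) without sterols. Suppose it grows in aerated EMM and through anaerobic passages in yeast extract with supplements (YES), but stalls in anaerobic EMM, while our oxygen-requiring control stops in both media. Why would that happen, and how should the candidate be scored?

The cause of this pattern is unknown, and our report will assign none. The species grows without oxygen or added sterols, but EMM supports this in some laboratories and fails in others. Scoring on EMM alone could discard a useful fermenter.

We will check replicate cultures at process temperature, each following an anaerobic preculture in its own medium. If only anaerobic EMM fails, even in preculture, we will score the candidate as capable of anaerobic growth and measure ethanol yield in YES, which supports such growth at 30 °C.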